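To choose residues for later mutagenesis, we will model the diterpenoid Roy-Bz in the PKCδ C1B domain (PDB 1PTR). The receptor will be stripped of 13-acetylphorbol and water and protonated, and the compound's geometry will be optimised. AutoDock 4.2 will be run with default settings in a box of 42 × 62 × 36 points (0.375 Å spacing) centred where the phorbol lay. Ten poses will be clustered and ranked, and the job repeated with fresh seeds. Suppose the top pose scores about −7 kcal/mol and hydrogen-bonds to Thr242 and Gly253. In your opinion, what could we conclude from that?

Let's start with whether the software could have misplaced the ligand. Our box is about 16 × 23 × 14 Å and covers a known groove, in a structure already shaped around a diterpenoid. That is a reasonable search, and fresh seeds will expose poor convergence. They won't expose scoring errors, and the membrane is missing, so the exact orientation remains tentative. Redocking the phorbol is a cheap check, but we only need a shortlist of neighbouring residues, which should survive modest pose errors.

Then we consider the score. Roughly −7 kcal/mol is nominally micromolar, but a typical error of 2 to 3 kcal/mol spans orders of magnitude, so it gives us no usable affinity.

Finally, we check which atoms make the bonds. Phorbol contacts Thr242 and Gly253 through their backbones. If Roy-Bz does likewise, substitutions will test pocket shape without cleanly removing those bonds, and replacing glycine may disturb folding.

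We can conclude that Roy-Bz plausibly fits the phorbol groove using similar anchors, which is enough to guide mutagenesis but does not demonstrate binding or activation. We would shortlist those two residues and the side chains touching the recurring pose, then check that the mutants still fold.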